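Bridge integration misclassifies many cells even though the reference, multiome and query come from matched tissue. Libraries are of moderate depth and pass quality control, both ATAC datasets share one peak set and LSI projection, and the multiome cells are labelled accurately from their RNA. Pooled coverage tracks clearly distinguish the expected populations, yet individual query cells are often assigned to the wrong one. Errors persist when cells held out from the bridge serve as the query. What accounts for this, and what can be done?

The likeliest cause is per-cell sparsity in the peak matrix. A coverage track pools hundreds of cells, whereas one cell samples only a few of the sites distinguishing related populations, so it can land among the wrong neighbours. Failure in held-out bridge cells argues against a query batch effect, though the embedding or transfer may also be losing information.

Downsample the deepest held-out cells and remap them. If their error rises to match that of shallower cells, depth is limiting. Then try these in order, scoring each on held-out cells:

- Keep the bridge, but replace peaks with gene activity. Count fragments over the gene body plus 2 kb upstream, normalize bridge and query identically, recompute the bridge's reduction and project the query into it. Reduced sparsity can outweigh losing distal sites, though peaks may still win for states distinguished mainly by enhancers.
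- Pool across cells. Assign majority labels to fine ATAC clusters, or average prediction scores over about 20 neighbours, checking that rare types survive.
- Target the features. If deep cells also fail, recompute LSI within the confused lineage, or score sets of marker peaks chosen from training cells only.
- Bypass the anchors. Train a class-weighted logistic regression on the bridge's ATAC data and RNA labels. A clear improvement implicates the transfer step.
- Strengthen the bridge. If errors concentrate in types with only a few dozen bridge cells, add more of them.

Where populations still overlap, use the parent label or leave low-confidence cells unassigned. Sequence deeper only if duplication is low, and if you need fine identities for individual cells, run multiome on the samples that matter.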